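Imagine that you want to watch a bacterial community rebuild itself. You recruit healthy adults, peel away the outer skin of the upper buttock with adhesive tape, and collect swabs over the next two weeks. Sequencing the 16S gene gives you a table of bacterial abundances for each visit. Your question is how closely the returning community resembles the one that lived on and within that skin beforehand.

Your reference has to contain bacteria. By roughly 15 strips, their DNA is undetectable here, so swabbing the fresh wound would mostly measure contamination. Take your deep baseline at about 10 strips, and give it, the 5-strip sample and the intact surface separate patches on one buttock. Wound the other buttock with 15 strips, preparing one patch per visit so that swabbing cannot disturb later samples. Laboratories report mixed findings, so these depths may not transfer. Check yours beforehand by qPCR, and choose the deepest that consistently beats your blanks.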